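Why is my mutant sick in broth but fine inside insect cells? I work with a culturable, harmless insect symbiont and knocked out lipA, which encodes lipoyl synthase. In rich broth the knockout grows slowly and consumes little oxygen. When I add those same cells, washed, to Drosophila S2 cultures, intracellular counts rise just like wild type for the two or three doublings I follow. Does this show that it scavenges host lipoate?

Best answer: It might scavenge, but lipoate brought along from the broth could give the same curve. The cofactor is covalently bound to enzymes, so it cannot be washed away, and it keeps working as division dilutes it. Eight times the intracellular requirement buys about three doublings. Low oxygen consumption in broth does not tell you whether the cells have enough for life in S2 cells.

Redo the experiment with bacteria raised in defined medium on just enough lipoate to give a viable, yield-limited knockout culture. Include a high-lipoate preculture, and treat wild type identically. Give each inoculum to S2 cells with and without extra lipoate, titrating that dose afresh because it must reach bacteria inside the host. Measure doublings from the count after entry, and extend the time course.

A defect that appears only in the limited knockout and disappears with extra lipoate suggests that the host supply is insufficient. Continued normal growth without it makes scavenging worth testing, along with lipoate-independent growth. The precedent I know involves a different cofactor in one species, so treat carryover as something to exclude.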